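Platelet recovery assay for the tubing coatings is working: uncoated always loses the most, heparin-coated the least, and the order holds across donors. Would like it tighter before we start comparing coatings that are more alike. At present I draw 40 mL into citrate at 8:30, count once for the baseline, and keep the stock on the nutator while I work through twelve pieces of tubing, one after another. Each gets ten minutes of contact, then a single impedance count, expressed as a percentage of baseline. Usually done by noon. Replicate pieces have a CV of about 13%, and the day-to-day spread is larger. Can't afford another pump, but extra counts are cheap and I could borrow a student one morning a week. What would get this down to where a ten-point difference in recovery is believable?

Take the stock off the nutator. Even gentle continuous mixing clumps platelets in citrate and can cut the count by roughly a third over three hours, so later pieces are probably being blamed for losses in the stock.

- Split the blood into capped aliquots, keep them upright and still at room temperature, and invert gently before use.
- Count each aliquot just before its run and use that as its baseline, since even still citrate drifts.
- Count before and after in triplicate, with identical timing.
- Randomize coating order within blocks, each including an uncoated piece, and compare within donor.
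- Have the student count while you pump, shortening the session.

Your nutator's effect may differ, so first count rocked and still aliquots fresh, at 15 minutes, then every half hour for one morning. If neither drifts, check tubing length, fill volume and bubbles.

At a CV near 7%, three pieces per coating across about six donors should resolve ten points, provided the difference is fairly consistent between donors.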